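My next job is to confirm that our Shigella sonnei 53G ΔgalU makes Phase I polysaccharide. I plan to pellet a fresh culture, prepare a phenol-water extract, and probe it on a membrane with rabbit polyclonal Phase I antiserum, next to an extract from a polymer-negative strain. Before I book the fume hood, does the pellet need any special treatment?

This strain and serum do cause trouble in flow cytometry. There, live cells stain weakly and unpredictably, so they need a night of agitation in 0.5% formalin in PBS at room temperature before washing and staining. But that concerns labeling intact bacteria. My antibody will meet extracted polymer on a membrane, so whatever makes live cells dim gives me no reason to add formalin here. I will extract the unfixed pellet in the ordinary way and run the blot with its negative control.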